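A hasty reader would dismiss a gene repair template that matches DNA kilobases from the cut, because such designs work poorly in familiar organisms. In the malaria parasite Plasmodium knowlesi, many survivors are nevertheless edited, probably because cut cells must use the template or die. The expectation describes only the organisms it came from.

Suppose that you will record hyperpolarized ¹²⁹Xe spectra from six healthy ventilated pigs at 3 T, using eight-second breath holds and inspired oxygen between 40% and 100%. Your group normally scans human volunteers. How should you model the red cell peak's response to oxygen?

Here too, experience is crossing between species, so predictions will lean toward the familiar one, although the mechanisms are unrelated.

| Part | Editing | Spectroscopy |
|---|---|---|
| Source of expectation | Other organisms | Human blood |
| New subject | Parasite | Pig |
| Prediction | Distant templates fail | Shift rises, then levels off at saturation |
| What is overlooked | A workable design | A real oxygen response |

The pig's behavior must be learned as a separate fact. Its red cell shift falls with oxygenation, and appears to drop about 2 ppm across your range even though hemoglobin stays saturated. The membrane peak remains near 197 ppm.

Use arterial oxygen pressure (PaO₂, in mmHg) as the predictor. Start with the provisional estimate, shift ≈ 208.8 − 0.01 × (PaO₂ − 180) ppm. Then sample arterial blood before each scan, after about 20 minutes at each of several oxygen levels, and fit your own pig curve.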